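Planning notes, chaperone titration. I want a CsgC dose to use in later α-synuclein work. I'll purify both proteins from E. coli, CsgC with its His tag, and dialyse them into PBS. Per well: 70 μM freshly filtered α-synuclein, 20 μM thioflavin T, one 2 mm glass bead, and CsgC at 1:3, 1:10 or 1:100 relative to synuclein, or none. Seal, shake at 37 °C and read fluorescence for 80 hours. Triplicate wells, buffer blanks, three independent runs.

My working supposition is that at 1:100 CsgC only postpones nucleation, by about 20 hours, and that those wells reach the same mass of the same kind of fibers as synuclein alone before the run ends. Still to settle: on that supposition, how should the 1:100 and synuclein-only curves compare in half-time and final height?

Thioflavin T brightens when binding to a fiber restricts its internal rotation, so the same mass of the same fibers should give the same signal unless something interferes with the dye.

CsgC could in principle hide fibers by taking up dye or covering its sites. At 1:100, though, you have only 0.7 μM CsgC against 20 μM dye and 70 μM synuclein. One-to-one binding would remove just 3.5% of the dye, and each small CsgC molecule would have to mask dozens of synuclein subunits to cut the signal substantially. It has no visible chromophore to screen the light, and so little folded protein should add negligible fluorescence. If CsgC merely dimmed the signal without delaying assembly, you would see a lower curve with much the same half-time.

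On your supposition, expect the 1:100 curve to have a half-time about 20 hours later, a similar rising slope and the same final height within well-to-well scatter. It should look like the synuclein-only curve shifted to the right. Use half-time to compare doses, because the 80-hour endpoint alone would make 1:100 look inactive.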